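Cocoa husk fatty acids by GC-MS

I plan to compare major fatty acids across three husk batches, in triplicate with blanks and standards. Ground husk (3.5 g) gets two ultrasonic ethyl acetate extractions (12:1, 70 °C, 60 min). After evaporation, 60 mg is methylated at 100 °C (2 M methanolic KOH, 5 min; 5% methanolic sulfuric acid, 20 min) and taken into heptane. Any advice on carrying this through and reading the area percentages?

The detector responds to ions from whatever reaches the heptane and elutes. Methyl esters from triglycerides, polar lipids and free acids are pooled, so the result describes the total extractable fatty acids.

Ethyl acetate may recover more polar lipid than hexane, which could raise the linoleic share somewhat. However, two hot extractions should recover the neutral fat well, and polar lipids would have to be both abundant and very different between batches to distort the comparison. Cocoa husk lipid generally contains much cocoa butter, so a modest, shared shift is more likely. Co-extracted phenolics and theobromine add weight but barely enter heptane. A little caffeine may appear near methyl palmitate on a nonpolar column, but its m/z 194 ion distinguishes it from the ester's 74 and 270. Without fatty acids, these compounds could not mimic the expected ester series, while blanks would reveal stray palmitate and stearate.

The methylation needs one check, because the volumes are unstated. KOH leaves free fatty acids as soaps, and these are methylated only once the mixture becomes acidic. Sulfuric acid at 5% by volume is about 0.9 M, so an equal volume would not quite neutralize 2 M KOH. About three volumes gives a clear excess, and a free fatty acid standard will confirm conversion. The tubes should be tightly sealed, and the ethyl acetate fully evaporated beforehand to avoid ethyl esters.

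With that acid excess, the plan is sound for comparing the batches. Palmitic, stearic and oleic acids should dominate, with less linoleic acid. Area percentages should be calculated over identified methyl esters only, with peaks in the linear range and response factors from the standards, since MS areas are not exactly mass fractions. They describe the composition of ethyl acetate-extractable fatty acids. Amounts per gram of husk would additionally require an internal standard and the extraction yield.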